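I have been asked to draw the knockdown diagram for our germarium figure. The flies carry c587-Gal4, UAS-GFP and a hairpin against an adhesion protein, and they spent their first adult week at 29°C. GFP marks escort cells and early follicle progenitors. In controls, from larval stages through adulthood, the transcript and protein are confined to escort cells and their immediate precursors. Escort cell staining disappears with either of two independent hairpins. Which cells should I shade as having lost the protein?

Before I shade anything, could a cell outside the GFP pattern have lost this protein? That happens when a neighbor expresses the target and has enough Gal4, now or earlier in development, to silence it without looking green. With c587, I would normally expect cap cells to be depleted, even after rearing at 18°C.

But our controls show that cap cells do not make this protein at any of those stages. Whatever hairpin they produce has no target to remove. The same goes for the terminal filament and germ cells. I can therefore use the ordinary reading, in which the affected cells are the GFP-positive ones that normally express the gene.

I will shade the escort cells, where both hairpins abolish staining. Early follicle progenitors get a green outline for driver expression but no shading, since they had nothing to lose. Everything else stays blank. The legend will give the temperature schedule and call this an escort cell knockdown, and the images we already have are enough to support it.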